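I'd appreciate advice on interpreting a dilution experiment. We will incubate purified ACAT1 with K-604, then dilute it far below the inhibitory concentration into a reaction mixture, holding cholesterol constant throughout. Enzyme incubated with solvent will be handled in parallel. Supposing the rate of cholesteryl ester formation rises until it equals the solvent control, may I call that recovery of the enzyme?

You may. Matching the control becomes a doubtful sign of recovery when K-604 is washed out of living cells, such as N9 microglia, and esterification is read with an oleate pulse. Those cells go on to exceed vehicle by a wide margin, so their enzyme recovery has to be measured in lysates placed in cholesterol-rich mixed micelles.

Your enzyme meets the inhibitor only after purification, and you set its cholesterol supply. No cell is present to respond to the treatment, so the cellular overshoot does not enter into your reading, whatever its mechanism.

Dilute the treated and solvent samples by the same factor into the same mixture. Include a reaction in which K-604 stays at its original concentration, to show the inhibited rate. Sample product over a period in which the solvent control remains linear, and compare slopes, since total product will lag after any early inhibition.

When the diluted sample's slope matches the control's, report that ACAT1 has recovered and that the inhibition is reversible under your conditions.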